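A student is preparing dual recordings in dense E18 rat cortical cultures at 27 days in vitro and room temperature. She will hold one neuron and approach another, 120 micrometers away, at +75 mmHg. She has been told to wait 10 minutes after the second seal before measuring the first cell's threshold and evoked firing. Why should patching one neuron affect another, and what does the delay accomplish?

Question 1: How does the second pipette influence a cell it never touches?

Answer: It acts mechanically. Fluid leaving the tip and indentation of the membrane open mechanosensitive channels. The resulting calcium plateau begins even before contact and passes mainly through gap junctions, over hundreds of micrometers. Roughly a third of neighbors take part, although the share varies widely. Neither a ruptured membrane nor potassium-rich solution is required, so a flawless seal with a pipette full of bath solution does not avoid it.

Question 2: What changes in a neighbor that responds, and why?

Answer: A minute or two later, its spike threshold is about 2 mV lower. If it spikes repetitively, it also fires faster when stimulated. Neighbors without a plateau show no detectable change in excitability. Whether the calcium itself or the accompanying depolarization raises excitability is unsettled, but waiting lets threshold and evoked firing return to about baseline either way. Input resistance shows no clear change, so she cannot use it to decide whether her first cell has been affected or has recovered.

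Question 3: What should she do at the rig?

Answer: She should approach the second neuron, indent it, release the pressure and seal with weak suction, noting the time. Any cell with membrane injury or premature break-in is excluded. Using less than +75 mmHg will probably make the plateau smaller, but the consequences for excitability and seal success are not established, so it earns her no shorter delay. The working range is 5-10 minutes, with 10 preferred because the minimum has not been pinned down. She should reset her timer for any replacement seal and test the first neuron once 10 minutes have passed.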